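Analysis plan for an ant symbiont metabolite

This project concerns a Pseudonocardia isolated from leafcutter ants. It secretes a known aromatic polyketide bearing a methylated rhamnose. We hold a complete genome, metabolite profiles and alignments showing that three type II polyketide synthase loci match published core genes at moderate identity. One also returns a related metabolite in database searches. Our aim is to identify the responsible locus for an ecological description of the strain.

Alignments will serve only for shortlisting, because they largely measure ancestry. The producer could rank last on every core gene and lack the related metabolite hit. We will map rhamnose biosynthesis, sugar methyltransferase and glycosyltransferase genes by genome-wide tblastn. A locus combining these with a complete minimal synthase will be our proposed source of both backbone and sugar, whatever its rank. Without distinguishing evidence, we will report the origin as unresolved. Because this criterion has performed unevenly across laboratories, the analyst must check it against ketosynthase inactivation and complementation.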